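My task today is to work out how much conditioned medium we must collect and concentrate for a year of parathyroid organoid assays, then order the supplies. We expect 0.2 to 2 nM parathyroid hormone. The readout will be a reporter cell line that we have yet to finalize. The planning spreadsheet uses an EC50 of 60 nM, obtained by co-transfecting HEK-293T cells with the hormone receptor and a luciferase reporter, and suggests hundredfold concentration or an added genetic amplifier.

First I need an EC50 from cells with the receptor stably integrated, because every volume in this order depends on it. Transient co-transfection can overstate EC50 by a factor of a hundred or more, so we might be budgeting for concentration we will never need. The suspected reason is unequal plasmid uptake, which a better DNA ratio would not remove.

I will deliver the receptor on a selectable Sleeping Beauty transposon with transposase and allow about ten days of selection. The surviving pool can take the reporter transiently. It then gets vehicle and 1 pM to 10 µM hormone in triplicate for 24 hours, next to co-transfected and receptor-free cells. I will fit the curves and repeat the run independently.

For purchasing, the test is whether 0.2 to 2 nM in organoid medium gives graded signals above the vehicle mean plus three standard deviations. If so, we can assay directly. If it is marginal, I will screen clones before costing concentration or amplification. I cannot simply divide the spreadsheet value by a hundred, since too little is known about how the shift varies among receptors.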